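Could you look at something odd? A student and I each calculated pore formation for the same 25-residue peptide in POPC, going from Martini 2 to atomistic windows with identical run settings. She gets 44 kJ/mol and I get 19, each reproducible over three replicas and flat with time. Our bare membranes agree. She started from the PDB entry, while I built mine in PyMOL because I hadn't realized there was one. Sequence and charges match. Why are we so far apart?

My best bet is that you simulated different peptide shapes. Martinize assigns secondary structure from the input coordinates, and Martini 2 holds it fixed. Her PDB entry may have a kink, while your build is probably an ideal helix. A kink assigned as a turn loses its helical restraints, so peptides can enter the pore in a U shape that stabilizes it less. These can outlast short atomistic windows, raising her free energy while both answers look converged.

Diff your peptide itp files first, looking at the secondary structure string, backbone bead types and any elastic bonds. The hinge effect may not hold for every peptide, so count spanning and U-shaped copies before and after backmapping, and compare per-residue helicity.

- If the strings differ, rerun martinize on her structure with yours supplied through -ss, matching any elastic network, and repeat the calculation. A result near 19 confirms the cause.
- If they match, compare how many peptides line the pore and their orientations, then rerun from a shared starting arrangement.
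- If those also agree, check for cis peptide bonds or inverted chirality after backmapping, and rebuild any affected windows.

Don't assume 44 is right, since the deposited structure may come from micelles, organic solvent or a crystal, or that 19 is right because it's lower. If oriented CD or NMR indicates membrane-spanning helices, assign a continuous helix, which can still bend once atomistic. Keep the hinge if there's evidence of a sharp bend within pores. If it's unclear, use replica exchange with solute tempering, or report both values as conformation dependent.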